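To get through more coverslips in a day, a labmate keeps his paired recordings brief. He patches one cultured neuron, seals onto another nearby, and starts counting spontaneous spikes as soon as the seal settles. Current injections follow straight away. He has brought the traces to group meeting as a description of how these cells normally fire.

Every such trace begins with a pipette blowing fluid at a cell and pressing on it. That force starts a spreading calcium rise, after which responding neighbors fire more readily for minutes. His "normal" values may include this aftereffect, even with bath-filled pipettes and unchanging input resistance.

He should leave both cells alone for 5 to 10 minutes, preferably 10, after his most recent seal or attempt, then count spikes, then inject current. Delaying the sealed cell's own cell-attached count is a precaution, which he can assess by seeing when its rate settles.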